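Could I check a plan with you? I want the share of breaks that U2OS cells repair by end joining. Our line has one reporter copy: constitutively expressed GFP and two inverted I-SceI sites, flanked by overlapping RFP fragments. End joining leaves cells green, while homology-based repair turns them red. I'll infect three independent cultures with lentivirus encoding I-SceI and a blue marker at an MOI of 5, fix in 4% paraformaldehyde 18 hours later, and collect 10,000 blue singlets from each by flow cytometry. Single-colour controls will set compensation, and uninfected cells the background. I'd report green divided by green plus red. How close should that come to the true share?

Your cells are green before anything happens, so an uncut reporter looks just like one repaired by end joining. That would be tolerable if nearly every blue cell had been cut and repaired by fixation, but at 18 hours I'd expect only a minority to have got that far. Reverse transcription, integration and expression take up much of that time, and blue only tells you that expression has begun. Cells that did use homology still need to make and mature RFP, and their old GFP will linger for days.

All of this pushes the same way, so you'll probably get close to 100% green almost regardless of the true share. Uninfected controls can't correct it, because they don't tell you how many infected cells remain uncut.

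I'd run a time course over roughly three to seven days, counting double positives as red. Then sort the blue, green-only cells and sequence across both sites to find the fraction with repair junctions. Count only that fraction as end joining, bearing in mind that perfect religation stays invisible.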